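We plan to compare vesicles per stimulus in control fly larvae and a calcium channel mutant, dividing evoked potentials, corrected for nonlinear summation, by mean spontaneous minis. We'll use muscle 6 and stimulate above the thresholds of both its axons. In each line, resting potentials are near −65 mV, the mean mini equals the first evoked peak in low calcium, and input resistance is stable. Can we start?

Missing one axon is the common worry, but your stimulus recruits both.

You are treating each event as one unit, and concealed multiples would make your count too low. A DNA clone holding two unrelated inserts can pass for one in just that way after short-read assembly. At hyperexcitable synapses, minis can be inflated, probably by multiple vesicles, even after tetrodotoxin or calcium removal. Quantal size must then come from evoked responses, with each genotype's calcium lowered until most stimuli fail.

For that error to arise, the average mini has to exceed the single-vesicle response. Yours equals the first evoked peak in both lines, which is exactly when the ordinary ratio is adequate.

Go ahead as written. Record minis and evoked potentials from each muscle at your working calcium, apply your summation correction, and divide by that muscle's mean mini.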